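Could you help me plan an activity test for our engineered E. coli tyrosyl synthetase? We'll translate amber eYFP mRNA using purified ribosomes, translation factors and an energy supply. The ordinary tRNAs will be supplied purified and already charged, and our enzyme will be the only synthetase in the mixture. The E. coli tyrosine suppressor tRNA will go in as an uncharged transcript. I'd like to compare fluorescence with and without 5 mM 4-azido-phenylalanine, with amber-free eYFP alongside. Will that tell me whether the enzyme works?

Your mixture is built from purified parts, and your enzyme is the only one that can charge the suppressor tRNA. That makes your proposed comparison the right one. Analogue dependence misleads in tobacco BY-2 lysate, where this tRNA and analogue give readthrough without added synthetase. Whatever in that extract is responsible, you are adding no extract, and your suppressor starts out uncharged. You can go ahead with the design you have.

1. Refold the suppressor transcript by your usual procedure. Keep the charged tRNAs cold in mildly acidic buffer until use, since they lose their amino acids faster at higher pH.
2. Prepare a common mix of ribosomes, factors, suppressor tRNA, synthetase and energy components, including ATP for charging and GTP for translation.
3. Split it into replicate wells. Give one set 5 mM analogue and another the same volume of the analogue's solvent. Both sets will receive the amber message.
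4. Reserve wells for the amber-free message and for a blank without message, with the same solvent content.
5. Start all reactions together by adding the charged tRNAs and the appropriate mRNA. Use equal amounts of charged tRNA in every well, because that supply will not be recharged and can limit the yield.
6. Incubate at your translation system's normal temperature and allow the eYFP to mature. Read at 485 nm excitation and 528 nm emission with one detector setting, then subtract the blank.
7. Subtract the signal without analogue from the signal with it, and divide by the amber-free signal. This expresses analogue-dependent readthrough as a fraction of ordinary expression.
8. Repeat with independently assembled mixtures, and report the mean and spread.

If the wells with analogue are consistently brighter than those without it, conclude that your synthetase is active and supports amber suppression in this system.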